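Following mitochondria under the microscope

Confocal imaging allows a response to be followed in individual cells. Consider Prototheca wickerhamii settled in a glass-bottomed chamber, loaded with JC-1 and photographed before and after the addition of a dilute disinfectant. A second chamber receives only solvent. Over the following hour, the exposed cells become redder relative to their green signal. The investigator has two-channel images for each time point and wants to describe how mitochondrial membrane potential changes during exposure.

The color change needs a depolarizing control before it can be interpreted. In this species, the uncoupler CCCP can increase the red/green ratio, mimicking hyperpolarization. The evidence is limited and comes from flow cytometry, but a microscope relies on the same dye, and using each cell as its own baseline does not validate that dye.

Image solvent, disinfectant and several CCCP concentrations with identical loading, timing and acquisition settings. Use exposed cells without dye to estimate background. Calculate R = red/green from corrected intensities, then F = R(exposed)/R(solvent) at each time point in each replicate. Examine the individual channels as well.

Begin with the CCCP curve. If F falls clearly below 1, the customary interpretation has provisional support. If it stays near 1 or climbs, describe the disinfectant's effect as a ratio increase that may reflect mitochondrial perturbation, leaving open whether and how potential changed. Do not read the scale backwards, since dye uptake or aggregation could be responsible.

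Check permeabilization separately with propidium iodide, and confirm any direction using another potential probe with a successful uncoupler control.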